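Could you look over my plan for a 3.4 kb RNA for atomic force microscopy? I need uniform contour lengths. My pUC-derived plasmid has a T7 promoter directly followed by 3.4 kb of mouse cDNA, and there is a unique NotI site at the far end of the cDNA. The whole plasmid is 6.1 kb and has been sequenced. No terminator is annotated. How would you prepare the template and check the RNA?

Most people would linearize with NotI and make a run-off transcript, and that is the right choice here.

Long T7 transcripts from pUC plasmids run into trouble when they extend through the replication origin, which can stop something like half the polymerases. Your cDNA supplies the whole 3.4 kb, and NotI cuts at its end. The polymerase therefore leaves the DNA before it reaches the origin. Having the origin elsewhere on the same molecule does no harm, so you need neither recloning nor removal of the backbone.

1. Use your sequence file to confirm that there is a single T7 promoter facing the cDNA, and note the exact distance from the start to the cut.
2. Digest several micrograms with NotI. It leaves a 5′ overhang, which suits run-off transcription.
3. Compare a sample with uncut plasmid on agarose. Look for one 6.1 kb band, since surviving circles would allow transcription beyond the intended end.
4. Clean up the DNA and dissolve it in RNase-free water.
5. Set up a 20 µL reaction with about 1 µg of template, and incubate at 37 °C for the time your kit recommends.
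6. Add RNase-free DNase, incubate for 15 minutes at 37 °C, and purify the RNA.
7. Heat an aliquot in denaturing loading buffer and run it on a denaturing agarose gel beside an RNA ladder.

You are looking for one sharp band at 3.4 kb. A downward smear usually suggests degradation, while larger products should prompt another look at the digest. Any cDNA can contain a stop of its own, so map a discrete smaller band against the insert if one appears.

Once the pilot looks clean, scale up under the same conditions and freeze single-use aliquots at −80 °C, because broken molecules will broaden your contour length distribution.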